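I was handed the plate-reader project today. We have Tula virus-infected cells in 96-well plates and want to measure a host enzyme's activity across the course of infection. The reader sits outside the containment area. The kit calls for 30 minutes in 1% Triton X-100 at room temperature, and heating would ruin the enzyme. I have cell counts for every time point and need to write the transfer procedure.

I cannot assume that lysed means noninfectious, because hantaviruses can survive Triton treatment of cells. My instinct is to go harsher, but even 1% SDS leaves unheated monolayers infectious. A quick check on virus stock could fool me too, since SDS looks effective there.

My best candidate is 0.5% NP-40 for 30 minutes, which can leave no detectable virus despite its mildness. Support is slim, so I need evidence from my own infected wells.

I will use the densest time point, the smallest dispensed volume and the buffer with all its additives. After diluting and spinning through a 100-kDa filter twice, I will put the retentate on fresh cells for nine days, then passage it. Healthy-looking cells will tell me little, so the supernatants need an immunostained plaque assay.

I also need saline-treated infected wells, processed alike, to show recovery, and lightly spiked, processed uninfected lysate to show that residual detergent permits growth. If any treated replicate grows virus, I drop the buffer. The plates stay inside until biosafety signs off.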